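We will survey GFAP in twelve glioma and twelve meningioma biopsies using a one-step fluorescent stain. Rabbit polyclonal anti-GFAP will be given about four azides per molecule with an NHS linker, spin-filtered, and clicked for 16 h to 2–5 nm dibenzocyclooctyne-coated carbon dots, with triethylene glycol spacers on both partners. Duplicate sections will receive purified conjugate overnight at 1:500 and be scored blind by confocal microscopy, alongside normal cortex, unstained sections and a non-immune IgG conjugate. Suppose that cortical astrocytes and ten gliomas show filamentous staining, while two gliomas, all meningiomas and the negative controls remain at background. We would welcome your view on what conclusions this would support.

My first question is whether the antibody survives labelling. NHS chemistry hits lysines at random, and a dot near a binding site could obstruct it. But four linkers among roughly eighty lysines is light modification, the spacers help, and a polyclonal preparation is unlikely to be disabled uniformly. More decisively, cortical astrocytes and ten tumours show the expected filaments. Some activity may have been lost, but plainly enough remains.

Could the dots simply be sticking, or the tissue glowing by itself? Either would have to reproduce astrocytic filaments while sparing meningiomas, which are themselves rich in vimentin filaments. The dark non-immune conjugate and unstained sections make both explanations very unlikely.

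That leaves the two negative gliomas. GFAP can be sparse in oligodendroglial or poorly differentiated tumours, and a biopsy may sample a negative region or be poorly fixed. A direct stain also lacks amplification, so I would read these as undetected rather than certainly absent. Any entrapped astrocytes would be a useful internal control, and conventional immunohistochemistry could settle those two cases.

I would conclude that the conjugate retains GFAP recognition and works as a one-step stain, detecting GFAP in ten of twelve gliomas and none of twelve meningiomas, as expected from their lineages. Positive staining in tumour cells supports glial differentiation in this comparison, while a negative result does not exclude glioma. The survey would not establish general diagnostic accuracy or superiority over standard staining.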